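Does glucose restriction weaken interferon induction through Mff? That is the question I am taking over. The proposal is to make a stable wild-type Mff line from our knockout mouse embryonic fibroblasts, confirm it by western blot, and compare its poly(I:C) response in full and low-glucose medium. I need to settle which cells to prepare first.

I need a working response before I can measure its suppression. Stable wild-type Mff can show up on a western yet fail to rescue these cells, because heavy S146 phosphorylation blocks its antiviral activity. Low glucose could then appear irrelevant.

Stable S146A rescues, but it blunts suppression by oligomycin and might mask a glucose effect too. Transient wild-type Mff rescues and retains the site, so I'll use that. In full medium, I'll measure IFN-β mRNA induction 8 h after poly(I:C) transfection. Once it clearly exceeds the empty-vector knockout's and heads toward wild type, I'll start restricting glucose.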